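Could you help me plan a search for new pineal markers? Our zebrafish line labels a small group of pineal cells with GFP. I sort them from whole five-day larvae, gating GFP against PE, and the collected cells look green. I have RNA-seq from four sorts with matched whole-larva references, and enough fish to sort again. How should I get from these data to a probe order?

The usual approach is to remove stress genes and order probes for the highest fold changes, but those genes may belong to the pancreas. Digestive cells can enter your gate through autofluorescence or weak reporter activity. Either way they can look green, and they will return in each replicate.

For a gene exclusive to one cell type, enrichment is about (s·x + b)/(r·x + b). Here s and r are that type's shares of sorted and reference RNA, x is expression within it, and b is background or a pseudocount. Abundant enzyme transcripts approach s/r, so a hypothetical contaminant with shares of 4% and 0.2% nears 20-fold. Modest pineal transcripts are pulled towards one.

I would proceed as follows. The first two steps rest on reasoning rather than testing, so repeat the pilot qPCR to see whether they help.

1. Pass GFP-negative siblings through your gate. Divide their positive-event rate by the transgenic rate to estimate the autofluorescent share, and tighten the gate if it is appreciable.
2. Image transgenic viscera for faint GFP, and assay a pilot sort for elastase, trypsin and chymotrypsinogen by qPCR. If they are enriched, start from heads or require a second label.
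3. Assign your current leaders to tissues. Set aside any block from another organ, and flag genes that rise and fall with it across sorts. You can do this today, and it may change your order completely.
4. Locate established pineal-restricted genes, such as exorh, and search at least that deep. A widely expressed gene with little enrichment may still be present in your cells.
5. Order probes across that range and hybridize them to intact larvae. Allow for only a minority staining cleanly. Confirmation by qPCR on sorted RNA cannot substitute, since that RNA carries the same contaminants.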